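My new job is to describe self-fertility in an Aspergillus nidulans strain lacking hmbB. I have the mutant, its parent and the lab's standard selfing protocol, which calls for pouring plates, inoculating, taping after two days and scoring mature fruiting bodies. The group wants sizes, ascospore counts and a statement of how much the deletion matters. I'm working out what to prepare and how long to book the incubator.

I can't assume that less air means better fruiting. With hmbB gone, taping gives stunted, nearly barren cistothecia, as does an ordinary untaped plate, and the parent won't alert me. I need deep plates, 40–45 mL per 9 cm dish, left unsealed. I'll hunt around the colony border for normal-sized bodies and count those separately. They take four to six weeks to fill and lose viability as they do, so I'll book six weeks and score mainly at four. Since this behaviour isn't widely confirmed, I'll grow both conventional setups too.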